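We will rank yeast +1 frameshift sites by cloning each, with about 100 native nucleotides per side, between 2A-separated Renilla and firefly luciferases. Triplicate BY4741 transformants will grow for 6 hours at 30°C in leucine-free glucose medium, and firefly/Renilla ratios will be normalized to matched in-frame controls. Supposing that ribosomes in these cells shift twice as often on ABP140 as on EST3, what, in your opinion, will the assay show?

I'll start with the medium, because both sites shift with a CUU leucine codon in the P site. Could omitting leucine change tRNA charging and distort the comparison? BY4741 needs leucine, but the selection implies a LEU2 plasmid that restores its synthesis, so six hours in glucose should mean ordinary growth. The competing A-site codons are AGG for ABP140 and AGU for EST3, neither of which encodes leucine. Any modest effect of the medium is also already included in the supposed twofold difference in these cells.

Next I wonder what the native flanks do besides supplying context. They encode different peptides, which could alter luciferase folding or stability. However, the 2A sequences release the enzymes from those peptides, and although separation is incomplete in yeast, each matched control makes essentially the same fusion products. Lysis buffer and substrates likewise meet the same enzymes in test and control, so their effects should cancel. About 100 nucleotides per side should also retain the nearby sequences that stimulate shifting.

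Finally, unshifted ribosomes stop early, which could trigger nonsense-mediated decay of the test transcripts. That would lower both luciferases together, since they come from one message, and mostly cancel in the ratio. To erase the ranking, the leftover bias would have to differ about twofold between inserts, and I see no reason to expect that.

I expect the assay to rank ABP140 above EST3, with a normalized firefly/Renilla ratio roughly twice as high.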